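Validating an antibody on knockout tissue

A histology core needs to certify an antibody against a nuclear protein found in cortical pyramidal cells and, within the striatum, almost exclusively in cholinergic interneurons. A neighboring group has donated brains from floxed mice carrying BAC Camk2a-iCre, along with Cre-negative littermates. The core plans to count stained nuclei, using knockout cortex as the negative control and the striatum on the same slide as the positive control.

Take the positive control from Cre-negative littermates, and expect knockout striatum to show about 80–90% fewer stained nuclei if the gene deletes efficiently. Although known as a projection neuron driver, this line also recombines in roughly four fifths of striatal cholinergic interneurons. The same-slide plan could therefore reject a good antibody.

These cells account for under 2% of striatal neurons and are easily overlooked among recombined spiny neurons. Adult CaMKIIα staining cannot exclude them, since even brief Cre expression deletes a gene permanently.

Set the acceptance criteria as follows.

1. Confirm the exact driver with the donors, as independently made Camk2a lines can differ.
2. Co-stain control sections for the protein and choline acetyltransferase (ChAT). Record f, the share of protein-positive cells that contain ChAT, and also the share of ChAT cells that contain the protein.
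3. Obtain sections from a cross of the driver to a Cre reporter. Record r, the share of ChAT cells carrying the reporter.
4. Calculate the expected knockout-to-control ratio, 1 − f × r. If f is 1 and r is 0.8, a specific antibody should label one fifth as many nuclei. This assumes that old protein has cleared and any other expressing cells are spared.
5. Count positive nuclei per square millimeter at matched levels in both genotypes. Allow for the floxed locus recombining more or less readily than the reporter.
6. Count ChAT cells independently. Preserved density means that the signal has vanished from cells that are still present, which supports specificity. Reduced density suggests cell loss or marker downregulation and weakens the test.

The expected percentages rest on limited evidence from rostral dorsal striatum in young mice, so base the final criteria on the r measured in the region being stained.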